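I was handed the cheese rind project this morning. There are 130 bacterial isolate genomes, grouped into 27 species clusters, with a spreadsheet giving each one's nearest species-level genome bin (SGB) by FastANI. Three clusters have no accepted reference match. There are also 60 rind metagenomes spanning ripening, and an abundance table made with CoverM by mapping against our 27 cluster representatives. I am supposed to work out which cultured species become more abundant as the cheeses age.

My first question is whether an isolate and its abundance row could have been labelled by different routes. That happens with MetaPhlAn, whose markers can put a whole bin under a different SGB from the one FastANI picks, even on the same database release. With such a table, I would run simulated reads from every bin through the profiler, take its label where it consistently differed, and try to rescue the unmatched genomes that way too.

But these reads were mapped to our own representatives. Each row already is one of our genomes, so there is no second labelling system to reconcile. I can do the ordinary join, and my plan is as follows.

First, I will link each isolate to its cluster and each cluster to its representative's identifier. All 130 isolates should land on exactly one of the 27 genome rows.

Second, I will keep the three unmatched clusters under their local identifiers. They were mapping targets like the rest, so lacking a reference name does not affect their measurements. The SGB names will serve only as annotations.

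Third, I will do the routine mapping checks. I want to see coverage spread across each genome called present, the same filters in all samples, and the fraction of reads left unmapped. That fraction matters because fungi and uncultured bacteria may also change during ripening.

Fourth, I will attach age and batch to each sample, plot each cluster's relative abundance over time, and estimate trends while accounting for batch. Each cluster counts once, however many times we isolated it.

Finally, I will report the rising clusters with their freezer stocks. I will describe these as species trends, because mapping to one representative does not separate the strains within a cluster.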